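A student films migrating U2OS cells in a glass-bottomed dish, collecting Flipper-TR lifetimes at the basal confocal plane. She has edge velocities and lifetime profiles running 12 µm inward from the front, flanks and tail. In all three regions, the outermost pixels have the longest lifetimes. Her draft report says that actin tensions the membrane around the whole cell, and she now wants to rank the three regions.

Membrane adhering to glass reads about 0.25 ns lower than unattached membrane, and a basal optical slice catches unattached membrane where it rises at the outline.

**1. Does the peak at the tail show actin-driven tension?**

No. That mixing best explains a rim of 1–2 µm that appears at any edge and survives actin arrest. Ranking by edge-minus-interior values would make even a retracting tail look tense.

**2. Which control does she need?**

She should image cells of matching shape in 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Their profile levels off where the rim ends. At every distance d, she then calculates Δτ(d) = τ_untreated(d) − τ_arrested(d).

**3. How should she rank the regions?**

She should group sectors using velocity thresholds of ±0.2 µm/min, then compare slopes and absolute lifetimes beyond the rim. An advancing front should decline roughly linearly over about 10 µm, whereas a retracting tail should settle onto a low plateau. Quiet flanks probably show mainly the rim, but that is an inference she should check in her own profiles.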